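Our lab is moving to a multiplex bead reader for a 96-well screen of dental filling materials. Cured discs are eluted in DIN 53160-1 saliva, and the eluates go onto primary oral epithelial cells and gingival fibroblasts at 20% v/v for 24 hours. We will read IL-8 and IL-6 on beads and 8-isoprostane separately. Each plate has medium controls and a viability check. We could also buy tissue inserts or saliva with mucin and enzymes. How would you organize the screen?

Begin by finding a combination of saliva, percentage and model that gives acceptable blanks. At 5–20%, DIN saliva alone can drive epithelial IL-8 up as much as roughly 15-fold with viability unchanged. The cells really secrete it, so beads will register it just as an ELISA would. It can imitate or conceal a material's effect.

1. Choose candidate models. If affordable, favor full-thickness tissue with the mucin and enzyme recipe. Tissue is more physiological and its IL-8 seems little affected, though IL-6 may drop and undiluted complete saliva may nearly double 8-isoprostane.
2. Run disc-free saliva against all three endpoints. Give each monolayer 1, 2.5, 5, 10 and 20%, alongside medium. Test the cell types separately, because complete saliva can lower IL-6 in epithelium yet raise it in fibroblasts. Give tissues 20–100% apically, with buffer and air-exposed controls, since liquid itself changes their responses.
3. Read pilot supernatants neat, 1:5 and 1:25, and assign dilutions by condition. Leave room for at least 15 times more IL-8 in monolayer blanks.
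4. Calculate vehicle effect = blank / medium or buffer control. Adopt the highest percentage that keeps every endpoint within limits fixed beforehand from control variability. If none qualifies, switch models or elute in medium. Adjusting calcium or osmolality is unproven because the cause is unknown.
5. If you add more discs to compensate for a lower percentage, analyze the eluate chemically. Recovery can change with loading and recipe.
6. Keep total saliva identical across doses, and calculate product effect = eluate / matched blank. Report both ratios and absolute concentrations.
7. Challenge the chosen system with a known inflammatory stimulus, and repeat with further donors.

These expectations rest on limited evidence, and a quiet tissue blank does not prove that the tissue can detect a product. Repeat the pilot whenever the medium or exposure time changes.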